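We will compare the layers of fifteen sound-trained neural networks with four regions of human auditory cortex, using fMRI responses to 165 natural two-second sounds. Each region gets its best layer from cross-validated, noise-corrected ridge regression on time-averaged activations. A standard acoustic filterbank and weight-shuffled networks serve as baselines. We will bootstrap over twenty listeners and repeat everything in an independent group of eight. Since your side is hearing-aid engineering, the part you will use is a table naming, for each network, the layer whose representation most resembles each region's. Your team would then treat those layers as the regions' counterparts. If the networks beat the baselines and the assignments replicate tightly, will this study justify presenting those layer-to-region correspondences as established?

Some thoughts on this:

What would make a layer win? Ridge regression rewards it for containing features that can be reweighted to predict a region's responses. A layer could carry those features as a tiny part of its activity and still come first, so prediction is a looser requirement than resemblance.

Could noisier regions distort the table? Within a region, every layer faces the same measurement noise and the same correction, so I see little reason for systematic reordering. What about time averaging? It discards fine timing, but so does fMRI with two-second sounds. That limits the claim's scope without making the contest unfair.

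Are the competing layers otherwise on equal terms? They generally differ in width and in how many independent directions their activity spans. With fewer than 165 training sounds and potentially thousands of units, the fit depends heavily on how variance is spread across those directions. Ridge suppresses weak directions, so two layers holding identical information can score differently, and a richer layer can win by offering more useful ingredients. Cross-validation won't remove this advantage, because it is a real predictive advantage. Nor will beating the baselines, which shows that trained features are useful without explaining why one trained layer edges out its neighbor.

Wouldn't tight replication settle it? The eight new listeners hear the same sounds, and the network activations and fitting method stay the same. Any preference arising from those will recur. Bootstrapping listeners could therefore make a small, method-dependent lead look extremely secure, although another sound set or similarity measure might pick a different layer.

I am fairly confident that these results alone would not establish the correspondences, though a broad early-to-late ordering may well hold. I would present the table as the best-predicting layers under this method. Before my team treated any as counterparts, I would check agreement with a representational similarity comparison that fits no weights, and resample sounds to report the range of layers that are effectively tied.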